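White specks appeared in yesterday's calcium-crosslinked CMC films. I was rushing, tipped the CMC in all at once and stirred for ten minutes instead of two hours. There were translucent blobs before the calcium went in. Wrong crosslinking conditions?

Probably not. The blobs were there before the calcium, so the specks are most likely undissolved CMC lumps, which calcium then hardened. Keep the crosslinking the same and remake the batch:

1. Sprinkle the CMC slowly into vigorously stirred water, or slurry it in your glycerol first if you use any.
2. Stir for the full two hours, until a thin layer on glass shows no blobs. Leave it overnight if any persist.
3. Add the calcium slowly as a dilute solution.

If specks still form in a previously clear solution, then try a more dilute calcium stock or a lower dose. Leave yesterday's films out of your measurements.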